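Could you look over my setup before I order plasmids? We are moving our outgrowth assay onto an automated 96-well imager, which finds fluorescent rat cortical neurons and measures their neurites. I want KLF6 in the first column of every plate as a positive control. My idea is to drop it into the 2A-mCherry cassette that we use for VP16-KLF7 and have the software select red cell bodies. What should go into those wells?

Give those wells four parts untagged CMV-KLF6 to one part separate EGFP plasmid, and have the software select green cells. For baseline wells, substitute EBFP for KLF6 and keep total DNA constant. Your proposed cassette could leave the positive control barely above baseline, because attaching 2A-mherCry can remove most of KLF6's growth effect even though VP16-KLF7 tolerates it. Expect about nine in ten green cells to express both plasmids, and verify that with a KLF6 stain. The warning rests on little evidence, so run both versions on a pilot plate if you still want the cassette.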